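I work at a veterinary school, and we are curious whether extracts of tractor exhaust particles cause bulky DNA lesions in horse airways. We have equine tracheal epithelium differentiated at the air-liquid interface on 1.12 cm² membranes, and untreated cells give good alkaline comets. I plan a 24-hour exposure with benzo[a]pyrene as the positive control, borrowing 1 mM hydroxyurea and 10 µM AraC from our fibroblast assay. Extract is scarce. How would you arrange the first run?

Save the extract until you know how much inhibitor your tissue can take. You need the two drugs to turn excision repair into persistent breaks. In differentiated human bronchial cultures, however, your intended amounts increase damage in solvent controls, so a modest response could disappear into background. A quarter of that strength, 0.25 mM hydroxyurea with 2.5 µM AraC, is a better first guess. It has limited support even in human tissue and may not transfer to horses.

Make your usual mixture in basal medium, halve it three times in succession, and include medium without either drug. Rinse away mucus. At each strength, treat replicate inserts apically for 24 hours with vehicle or 85 µL of 7.5 µg/mL benzo[a]pyrene. Concentration times volume divided by area gives about 0.57 µg/cm².

Look for a clear increase in median tail DNA, no cytotoxicity, and solvent controls at or below roughly 20–30%. If nothing responds, check CYP1A1 induction before adding more inhibitor. Then test your extract with and without the chosen mixture, giving each arm its own solvent control.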